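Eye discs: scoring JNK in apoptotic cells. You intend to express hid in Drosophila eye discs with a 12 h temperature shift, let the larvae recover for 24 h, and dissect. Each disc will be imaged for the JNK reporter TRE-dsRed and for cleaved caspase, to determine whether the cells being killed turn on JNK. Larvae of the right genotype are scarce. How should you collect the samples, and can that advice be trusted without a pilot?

Caspase staining can outlast the JNK reporter signal. In eye discs given 12 h of hid, TRE-dsRed is highest about 6 h into recovery and has nearly vanished at 24 h, although many cells still stain for caspase. Your single dissection would miss most of the response.

Divide the larvae among 0, 6, 12 and 24 h of recovery. Mark the driver domain with GFP, shift controls without hid alongside, and score caspase-positive and caspase-negative cells separately. These collection times work for this tissue, pulse and reporter, so they need no pilot.

Changing the pulse does need testing. In wing discs allowed 6 h of recovery, puc-lacZ marks dying and surviving cells after a 6 h pulse, but mainly survivors after 16 h. Whether pulse length has that effect in the eye isn't established.

Spend your first larvae on the four recovery times. If apoptotic cells look negative throughout, try a shorter pulse with recovery before reporting that they lack a JNK response.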